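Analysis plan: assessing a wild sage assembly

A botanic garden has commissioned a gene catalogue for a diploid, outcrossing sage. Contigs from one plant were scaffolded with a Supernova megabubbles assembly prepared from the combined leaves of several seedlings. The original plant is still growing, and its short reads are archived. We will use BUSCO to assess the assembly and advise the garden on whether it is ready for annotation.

The natural first move is to report total completeness and approve a high score. That total includes duplicated genes, however. This guide carries both haplotypes, which scaffolding can turn into separate loci, so many or most complete BUSCOs may be artificial duplicates despite sound starting contigs.

We will therefore report single-copy and duplicated fractions separately for the contigs, guide and scaffolds. If redundancy follows the guide, we will obtain linked reads from the original plant alone and rebuild with one of its two pseudohap2 files.

Before use, that file will undergo three checks for residual alleles: BUSCO duplication, regions with half the typical read depth, and length against the plant's k-mer estimate, ignoring scaffolds shorter than 250 bp. Signs of haplotigs will trigger Purge Haplotigs and a repeat of all three.

The expected severity rests on limited insect evidence, and plants often have real duplicates. We will thus map reads to the nonredundant assembly and divide the median depth of previously duplicated BUSCOs by that of single-copy ones. A value near one indicates artifacts, whereas a value near two supports real copies, which we will retain.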